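Can a longer extraction recover less? When dried blood spots sit overnight in hot guanidine thiocyanate, scarce malaria parasite DNA can become undetectable, although an hour or two recovers it. Human DNA recovery meanwhile improves, so the control looks fine. The cause is unknown.

The general warning is that a treatment can overshoot for the target while a convenient indicator keeps improving.

**Exercise**

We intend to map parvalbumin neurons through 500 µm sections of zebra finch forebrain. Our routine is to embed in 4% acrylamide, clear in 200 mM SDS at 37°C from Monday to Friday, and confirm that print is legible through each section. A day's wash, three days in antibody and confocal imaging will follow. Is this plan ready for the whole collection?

**Solution**

The plan judges a lengthy treatment by a stand-in for the real goal, which can hide the point where further processing starts to cost signal. The SDS bath matches the lysis, legible print matches the human control, and parvalbumin labeling matches the parasite DNA. Sections could pass inspection while their deep neurons go undetected. The blood example cannot tell us when this would begin.

In mouse brain sections of this thickness and preparation, labeling can be best at one to two days and lose depth by three, probably because SDS treatment damages epitopes. The evidence across labs is mixed, and finch tissue needs its own pilot first. Clear sections from three birds for one, two, three and four days, stain for 18–24 hours, and collect full stacks at identical settings. Compare brightness and the depth of half-maximal corrected signal. Let that comparison set the clearing time, and verify central labeling after the full three-day stain.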